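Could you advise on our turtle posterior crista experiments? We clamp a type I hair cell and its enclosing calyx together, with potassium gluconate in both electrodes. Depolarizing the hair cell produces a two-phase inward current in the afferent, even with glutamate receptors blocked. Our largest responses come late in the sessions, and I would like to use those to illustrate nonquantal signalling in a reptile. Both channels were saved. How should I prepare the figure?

Confirm that the presynaptic electrode still had a cell on it during those late sweeps. Once unsealed, it expels K+ onto the calyx with each depolarization, which can produce both phases despite your blockers. Picking the largest responses could select for exactly that.

Turn off leak subtraction and examine the hair cell channel, which is your strongest evidence. Holding voltage over holding current should exceed about 100 MΩ. Pulses of ±10 mV around −100 mV should show membrane charging transients, and larger pulses should give voltage-dependent activation and tails. Reject blocks with no transients and an offset-corrected current-voltage line running straight through zero.

Then look for two supporting signs of trouble in the afferent. One is equal jumps at the start and end of the command. The other is a slow time constant within about 10% of the one obtained by stepping that calyx by +10 mV.

Build the figure only from blocks that pass. These guide values come from young mice, so compare early and late sweeps to learn how intact turtle cells behave.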